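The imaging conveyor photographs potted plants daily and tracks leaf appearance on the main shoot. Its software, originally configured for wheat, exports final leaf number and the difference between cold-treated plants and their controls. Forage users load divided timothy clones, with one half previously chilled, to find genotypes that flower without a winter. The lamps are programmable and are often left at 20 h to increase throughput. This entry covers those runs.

1. Set the lamps to 16 h, because northern timothy that needs cold at that day length can flower unchilled at 20 h.
2. Treat an exported leaf difference near zero as inconclusive, since cold can transform heading without altering the count.
3. Review about 100 days of images for heading dates and plants that never head, as these show the response directly.
4. Check tillers by hand and dissect uncertain tips, because tall stems may be vegetative.
5. Report, with the photoperiod, whether cold was necessary for heading, improved it or made no difference, since the verdict depends on the lighting.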